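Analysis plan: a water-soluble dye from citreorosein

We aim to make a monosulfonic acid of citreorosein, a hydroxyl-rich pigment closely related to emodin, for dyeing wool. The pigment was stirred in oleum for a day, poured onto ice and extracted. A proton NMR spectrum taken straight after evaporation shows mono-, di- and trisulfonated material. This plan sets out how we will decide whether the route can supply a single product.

We will judge the route after letting the crude react further. Out of oleum, di- and trisulfonated emodin shed every extra sulfonic acid group in about three hours, leaving one monosulfonic acid, so our first spectrum may mislead. We will use the same conditions, stirring the unneutralized crude in acetonitrile/hexane at room temperature. At one and three hours, we will assay both layers and any solid against an internal standard, watching also for parent pigment. Because the evidence covers only emodin, our time course will set the endpoint. If the polysulfonated signals vanish, we will purify then.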